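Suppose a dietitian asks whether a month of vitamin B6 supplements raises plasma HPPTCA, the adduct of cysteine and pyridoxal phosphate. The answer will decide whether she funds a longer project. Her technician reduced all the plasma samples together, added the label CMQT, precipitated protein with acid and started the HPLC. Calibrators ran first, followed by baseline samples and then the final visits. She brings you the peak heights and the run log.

These peaks come from two reactions running at different speeds. Cysteine takes up CMQT within minutes at neutral pH. HPPTCA takes up the leftover reagent only after acidification, probably because acid opens the ring holding its sulfur. Its peak climbs for about five hours at room temperature, then stays level for at least two days.

Now consider her run order. The final visits had longer to react than the baselines, so a paired test could show a supplement effect where none exists. The calibrators had the least time, which inflates later concentrations. Steady cysteine controls would reveal neither error.

Before she commits money, subtract the acidification time from each injection time. If anything ran before five hours, reinject the set, calibrators included, on the plateau. If the extracts are too old, prepare fresh ones and leave them acidified for five hours at room temperature, with excess CMQT present. That timing rests on one laboratory's work, so verify it with hourly injections of one extract and another the following day. Only then compare visits.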